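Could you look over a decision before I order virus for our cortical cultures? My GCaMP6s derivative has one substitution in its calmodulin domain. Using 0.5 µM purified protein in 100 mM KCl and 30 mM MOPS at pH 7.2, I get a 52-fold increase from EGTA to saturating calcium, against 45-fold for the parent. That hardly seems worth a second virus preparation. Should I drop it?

Keep it until you have compared the pair with magnesium present. Millimolar Mg²⁺ can lift a GCaMP's calcium-free baseline severalfold without moving its maximum. A single substitution can strengthen or weaken that effect, so 52 versus 45 may conceal a large gap in neurons, in either direction.

Remake both solutions with 1 mM free Mg²⁺, using a chelator calculator, and recalculate Fsaturated/Fcalcium-free for each protein. Few variants have been characterized this way, so check that your ranking holds at 0.5 and 2 mM, then confirm it in transfected neurons before ordering.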